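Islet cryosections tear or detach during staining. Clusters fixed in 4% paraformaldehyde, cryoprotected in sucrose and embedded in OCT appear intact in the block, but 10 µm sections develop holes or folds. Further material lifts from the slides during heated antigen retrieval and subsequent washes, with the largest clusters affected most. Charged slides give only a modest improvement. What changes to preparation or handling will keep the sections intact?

Incomplete infiltration is the likeliest cause, since the largest clusters suffer most, and heat then lifts the damaged sections.

1. Fix for 30 to 60 minutes, then use 15% sucrose until clusters sink and 30% overnight at 4°C.
2. Remove excess sucrose, soak in OCT for 30 to 60 minutes, and freeze in dry ice-cooled isopentane.
3. Cut at about −20°C with a fresh blade, going warmer if sections shatter and colder if they wrinkle.
4. Dry sections on charged slides for an hour, then postfix in 4% paraformaldehyde for 10 minutes.
5. Skip retrieval where possible, as most islet hormone antibodies work without it. Otherwise, try pH 6 citrate at 70 to 80°C for 30 minutes, cooling before gentle washes.

If central holes persist, check an unretrieved section with DAPI. Fragmented nuclei suggest dead cores, which call for smaller clusters.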